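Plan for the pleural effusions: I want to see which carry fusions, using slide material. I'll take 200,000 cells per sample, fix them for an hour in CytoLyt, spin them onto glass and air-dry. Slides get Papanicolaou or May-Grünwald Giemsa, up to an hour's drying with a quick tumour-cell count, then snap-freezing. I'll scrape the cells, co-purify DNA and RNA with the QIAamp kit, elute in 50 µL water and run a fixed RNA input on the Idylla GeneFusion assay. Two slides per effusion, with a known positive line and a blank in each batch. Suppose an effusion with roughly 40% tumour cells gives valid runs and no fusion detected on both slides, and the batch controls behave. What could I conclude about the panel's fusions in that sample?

I could conclude that this effusion is negative for the fusions the panel covers, at the assay's normal sensitivity.

The one thing I would ask of stained slides is whether the stains had degraded the RNA or carried through and inhibited amplification. To hide a fusion, either effect would have to be substantial while still leaving the run valid. The cartridge amplifies housekeeping transcripts from the sample's own RNA, which has been through the same fixation, staining and extraction as any fusion transcript. Serious damage or inhibition would delay or abolish those signals and give an invalid or inconclusive result, and both slides passed. The assay is also built for short, fragmented RNA from formalin-fixed tissue, so alcohol-fixed, promptly frozen cells are comparatively gentle material, and column washing removes most of the dye.

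Tumour content is ample. At roughly 40%, it is several times the usual minimum of about 10%, so dilution by mesothelial and inflammatory cells is unlikely to conceal an expressed fusion. Agreement between two slides makes a one-off scraping or extraction failure unlikely, while the positive line and blank show that the batch could detect a fusion and was free of contamination.

I will record the sample as "no panel fusion detected, approximately 40% tumour cells, two valid concordant slides" and count it as negative in the series.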